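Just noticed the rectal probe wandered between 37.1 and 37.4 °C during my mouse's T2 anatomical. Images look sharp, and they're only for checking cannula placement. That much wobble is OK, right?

Yes, that's fine. A range of 37.1 to 37.4 °C is good temperature control for an anaesthetised mouse and won't affect where the cannula appears. Go ahead and use the images.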